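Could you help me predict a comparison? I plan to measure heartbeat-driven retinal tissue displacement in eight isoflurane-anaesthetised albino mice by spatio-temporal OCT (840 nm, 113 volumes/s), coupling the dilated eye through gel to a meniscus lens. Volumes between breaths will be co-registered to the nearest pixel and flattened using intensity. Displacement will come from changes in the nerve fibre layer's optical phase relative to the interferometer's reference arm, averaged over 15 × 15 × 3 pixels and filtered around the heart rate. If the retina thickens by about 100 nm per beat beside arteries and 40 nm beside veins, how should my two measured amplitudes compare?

OCT phase measured against the reference arm reports every change in optical path to the nerve fibre layer, including movement of the whole eye. At 840 nm, roughly 300 nm of tissue displacement makes a full phase cycle.

Could the remaining motion rival your signal? Nearest-pixel registration leaves residuals of roughly a micrometre, and neither it nor intensity flattening corrects phase. Even with gel coupling, the heartbeat can move the eye and head by roughly micrometres. Averaging reduces random phase noise, but this motion is shared by neighbouring pixels and falls at exactly the frequency your filter keeps.

Your two amplitudes will therefore probably be dominated by common bulk motion, looking similar and too large, or erratic if the phase wraps between volumes. You cannot expect the true 2.5:1 ratio.

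Instead, subtract the phase of a deeper layer, such as the photoreceptor inner/outer segment junction, at the same position in each volume, avoiding vessel shadows. That cancels the shared motion and gives you a realistic chance of recovering about 100 versus 40 nm.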